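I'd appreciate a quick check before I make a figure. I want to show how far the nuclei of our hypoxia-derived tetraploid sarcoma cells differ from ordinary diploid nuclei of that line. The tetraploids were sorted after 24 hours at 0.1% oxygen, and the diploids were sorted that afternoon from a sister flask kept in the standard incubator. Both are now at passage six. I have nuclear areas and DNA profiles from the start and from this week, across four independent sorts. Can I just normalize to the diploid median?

Yes, that normalization suits your question. A sorted diploid control becomes doubtful when it has itself been through severe hypoxia, because its nuclei may enlarge over subsequent passages and shrink the apparent difference. Your diploids came from the flask in the standard incubator, so they carry no such exposure. They also match the tetraploids in passage.

For each sort, take the median diploid area at passage six and express every nucleus from that passage as log2(area / diploid median). Plot the two populations with shared bins wide enough in range to include the largest nuclei. Report the ratio of medians and the proportion of tetraploid progeny above the diploid 95th percentile, treating the four sorts as your replicates. For orientation, twice the nuclear volume at the same shape corresponds to about 1.6 times the area.

Include this week's DNA profiles to document ploidy, and state each population's oxygen history and passage in the legend. You can then describe the result as the size difference between hypoxia-derived tetraploid progeny and ordinary diploids.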